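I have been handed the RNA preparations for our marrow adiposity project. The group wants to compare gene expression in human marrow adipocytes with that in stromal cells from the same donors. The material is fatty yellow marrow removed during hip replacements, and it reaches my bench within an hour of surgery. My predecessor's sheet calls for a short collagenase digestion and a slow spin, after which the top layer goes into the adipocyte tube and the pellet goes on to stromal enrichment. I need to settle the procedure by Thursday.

The words "marrow" and "stromal" make me pause over whether that pellet could contain most of my adipocytes. It could if I were inducing stromal cells in culture. Six-day OP9 adipocytes can sink along with their undifferentiated neighbors, whereas induced human marrow stromal cells can float. Since that difference is unexplained, a culture would call for microscopy of both ends of the tube, and gentle size separation if the adipocytes had sunk.

But nothing here has been cultured. These adipocytes matured inside the patient, and each is a large fat droplet with a thin rim of cytoplasm. If I take a lipid fraction of 0.9 as an illustration, the density is 0.91 × 0.9 + 1.06 × 0.1, or about 0.93 g/mL. That is comfortably lighter than my buffer, so flotation suits this material.

I will keep the sheet as written. On Thursday I will digest, spin slowly, collect the creamy cell layer while avoiding the clear oil above it, wash it and lyse it. The pellet will go to stromal enrichment.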